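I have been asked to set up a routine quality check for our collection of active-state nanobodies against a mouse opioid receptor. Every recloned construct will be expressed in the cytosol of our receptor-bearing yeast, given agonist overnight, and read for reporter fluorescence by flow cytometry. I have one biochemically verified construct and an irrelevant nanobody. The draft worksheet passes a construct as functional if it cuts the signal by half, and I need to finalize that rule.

I cannot get the sign of this rule from the binding pocket. Some pairs inhibit, but in yeast an active-state binder can also multiply the agonist response twofold to over tenfold with no basal increase. Extra receptor chaperoned to the surface apparently outweighs the G protein competition. I could end up failing our best constructs. I will titrate agonist with the verified and irrelevant nanobodies, take background-subtracted ratios at zero and maximal dose, and draft the rule from those. Enhancement has only a narrow evidence base, so I will remeasure direction for each different nanobody.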